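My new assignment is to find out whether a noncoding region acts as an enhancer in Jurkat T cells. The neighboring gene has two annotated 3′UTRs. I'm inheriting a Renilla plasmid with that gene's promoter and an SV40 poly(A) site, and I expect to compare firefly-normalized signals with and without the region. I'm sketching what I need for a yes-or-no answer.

Light comes from transcripts that are both made and given a finished 3′ end. In MCF7, with PTEN or NUDT21 promoters, enhancers can brighten reporters ending in weak proximal poly(A) sites without brightening SV40 ones, probably through better processing. Jurkat needs its own check.

I'll test the promoter with and without the region, using SV40 and then the gene's proximal site in its place. A clearly larger proximal fold change means SV40 hides activity. Before answering no, I'll also silence the genomic region and measure isoforms in resting and activated cells.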